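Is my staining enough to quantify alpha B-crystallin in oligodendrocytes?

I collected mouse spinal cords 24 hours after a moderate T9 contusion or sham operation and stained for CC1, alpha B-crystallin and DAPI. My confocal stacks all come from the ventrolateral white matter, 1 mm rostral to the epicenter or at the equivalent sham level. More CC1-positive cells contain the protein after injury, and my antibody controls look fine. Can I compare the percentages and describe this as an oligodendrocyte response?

Best answer: Yes, the usual colocalisation analysis suits these images.

The time to worry about CC1 in this model is when you are scoring grey matter near the lesion. Neurons there can turn CC1-positive by 24 hours, so an apparent oligodendrocyte response may belong to them, and you need independent markers to tell. Your stacks all come from ventrolateral white matter. Those neuronal cell bodies lie outside your fields, and CC1 remains usable in white matter after contusion, so you have no need to restain on that account.

Code the files so that you are blind to group, and apply the same thresholds throughout. Mark each CC1-positive cell body with a DAPI-stained nucleus, then step through the optical sections to check that the alpha B-crystallin lies inside that cell. Divide double-positive cells by all CC1-positive cells to get one value per mouse, and compare the groups with the mouse as your unit.

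If the difference holds, report that a greater proportion of ventrolateral white matter oligodendrocytes express alpha B-crystallin at this level and time after injury.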